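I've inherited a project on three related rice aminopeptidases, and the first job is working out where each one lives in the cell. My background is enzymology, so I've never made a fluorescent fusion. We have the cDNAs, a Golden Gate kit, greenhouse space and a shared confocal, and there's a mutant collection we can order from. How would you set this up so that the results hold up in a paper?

I'd screen fusions in rice protoplasts, then confirm them in stable lines that rescue the mutants. Order two alleles per gene now, since plants will be your bottleneck.

Run the sequences through TargetP and DeepLoc first, checking that the cDNAs have complete 5' ends. Aminopeptidases often carry N-terminal transit peptides, so begin with C-terminal monomeric GFP on a short flexible linker, omitting the stop codon. Build the reverse orientation too, which is essential if a C-terminal peroxisomal signal is predicted. For vacuolar or secreted candidates, use mCherry, which tolerates acid. Remove internal BsaI and BpiI sites silently and sequence everything.

Use a ubiquitin promoter and transfect sheath protoplasts from 10 to 14 day seedlings with about 10 micrograms of plasmid per 200,000 cells. Image after 12 to 16 hours with organelle markers, free GFP and untransfected controls. Scan sequentially, favour dim cells and score about 30 in each of three preparations. Tobacco infiltration is an easier screen if protoplasts prove troublesome.

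For the paper, use about 2 kb of native promoter and three independent lines, allowing six months or more. Blot for GFP, because cleaved tag mimics cytosolic localisation. If a weakly expressed member loses a compartment under its own promoter, don't rule that location out yet, since a more abundant paralog there can sometimes mask it. This may not hold in rice, so check by comparing the native-promoter fusion in protoplasts from wild type and that paralog's knockout, and report the conditions that revealed each location.

Your enzymology supplies the independent evidence: assay immunoprecipitated fusions for activity, and compare organelle fractions from wild type and mutants. That also helps if redundancy leaves no phenotype to rescue.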